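# Check species probes against a genus probe before comparing parasite burdens

In blackbirds co-infected with Plasmodium matutinum and P. vaughani, two species probes for 18S rRNA in situ hybridization can together label fewer meronts than a genus probe. This happens even when both pass single-infection and cross-reaction controls. Dividing each species' count by their sum hides the missed meronts and could make the wrong species appear predominant.

Check each specimen:

1. Cut four consecutive 1–2 µm sections.
2. In one run, hybridize them with the genus, first species, second species and genus probes, respectively. Using 1 ng probe per 100 µl overnight at 40 °C is workable.
3. Count meronts in several matching regions, giving species counts A and B and mean genus count G.
4. If A + B closely matches G, use ordinary shares. If consistently lower, beyond the genus sections' scatter, report bounds. If higher, check cross-hybridization and genus staining. Sparse counts are inconclusive.

A shortfall does not reveal its cause. The species probes may be less sensitive, possibly because rRNA folding hides their targets, but that explanation is not established. The missed meronts could instead express a divergent rRNA variant or belong to a lineage that PCR missed.

If counts fall short, the first thing to try is reporting the unassigned fraction, 1 − (A + B)/G, and bounding the first species' share between A/G and 1 − B/G. The arithmetic holds under any of these causes, provided that the species probes are specific and the genus probe finds essentially all meronts. Its performance in tissue is not established.

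The shortfall is known for one probe pair and one chromogenic protocol in variably preserved post-mortem blackbird tissue. Expect it in roughly half of such co-infected birds with meronts. The P. matutinum probe consistently finds some meronts. The P. vaughani probe often finds none, which could reflect scarcity or poor detection. When it does find them, it labels as many as the other probe or more, so do not assume that it is uniformly weak. Whether the shortfall extends to single infections, freshly fixed tissue or other probes and parasites is not established.

If you only need to show that a species is present, a positive signal from a specificity-controlled probe is enough. For total Plasmodium burden, use the genus probe alone. For relative burdens, use A/(A + B) when meronts are plentiful and the sum closely matches the genus count in that specimen. When it falls short, report the range, and call a species predominant only if its lower bound clearly exceeds half.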